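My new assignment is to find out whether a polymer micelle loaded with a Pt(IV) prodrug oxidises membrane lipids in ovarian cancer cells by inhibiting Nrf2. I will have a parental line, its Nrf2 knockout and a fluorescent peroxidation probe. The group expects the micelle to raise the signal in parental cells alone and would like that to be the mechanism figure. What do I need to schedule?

I need to establish that both lines receive the same amount of active drug. Pt(IV) releases its payloads on reduction, and Nrf2 helps supply the cell's reductants. In HepG2 cells, deleting Nrf2 can abolish the peroxidation response to a cisplatin–glycyrrhetinic acid nanoparticle while sparing the response to cisplatin. Slower activation is the likely cause, though reduced uptake or target loss could also explain it. Our carrier and cells are different, so I have to check.

First, I will run vehicle, micelle and free cisplatin side by side in both lines, since findings vary between labs on cisplatin responses in these knockouts and on whether Pt(IV) needs glutathione. I will add free ligand and cisplatin plus ligand at matched doses, and report baselines with fold changes because the knockout may start high.

Second, I will read the controls. Failure of both drugs in the knockout would send me looking for a probe ceiling or general resistance. Failure of the micelle alone leaves the mechanism open, because cisplatin enters differently and carries no inhibitor.

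Third comes the deciding work, which gets most of my time. I will harvest both lines at several points during treatment and measure total cellular platinum for uptake. Parallel samples will go for liquid chromatography–mass spectrometry of intact prodrug and freed ligand to show release. Glutathione is only context. Reduction can rely on protein cysteines, so a low value would not prove slow activation and a normal one would not exclude it.

Finally, I will compare exposures. A lost response with similar uptake and release supports Nrf2 dependence. Lower values mean I must match active-drug exposure and repeat the peroxidation assay. Overexpressing Nrf2 is a workable second test, although a weaker response could just reflect broad antioxidant protection.

Until the exposure data are in, I will caption any flat result simply as no response in the knockout.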